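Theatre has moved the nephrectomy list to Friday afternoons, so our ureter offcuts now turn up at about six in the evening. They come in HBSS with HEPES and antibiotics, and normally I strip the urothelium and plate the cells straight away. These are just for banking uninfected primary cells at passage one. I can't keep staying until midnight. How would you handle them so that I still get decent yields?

I'd put them in the fridge and process them on Saturday morning. Intact ureter generally keeps well overnight in that transport medium, and for banking at passage one you should lose little.

- On Friday, transfer the tissue to 20 to 30 ml of fresh, cold HBSS with 10 mM HEPES and antibiotics. Use HBSS containing calcium and magnesium so the urothelium stays attached, and add aprotinin at 20 KIU/ml if you have it.
- Keep it whole and submerged at 4°C, away from the back of the fridge where it could freeze.
- On Saturday, trim off fat and diathermied ends, then strip as usual. Don't leave it in EDTA overnight to save time, as prolonged exposure costs viability.
- Plate at your normal density, or into a smaller flask if the harvest looks thin. The first medium change can wait until Monday.

For the first two or three donors, compare attachment and days to confluence with your previous preparations. An extra day or so is no concern. If yields drop noticeably, spin down the storage medium to recover shed cells and seed more densely on collagen-coated or Primaria plastic.

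Monday processing often still gives cultures, but less reliably, so try it on half of a generous specimen first. If theatre can refrigerate the offcuts in pots you supply, you needn't stay on Friday at all.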